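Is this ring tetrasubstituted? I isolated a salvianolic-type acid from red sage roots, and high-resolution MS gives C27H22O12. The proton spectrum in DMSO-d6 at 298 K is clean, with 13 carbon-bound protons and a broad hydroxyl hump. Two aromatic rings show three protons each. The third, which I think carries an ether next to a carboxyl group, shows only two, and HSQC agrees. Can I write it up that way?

**Best answer:** Not yet, because 13 is only a lower bound. In these acids, aromatic and oxymethine signals can broaden into the baseline while everything else stays sharp. A trisubstituted ring then looks tetrasubstituted. Carbon signals and cross-peaks can vanish too, so your HSQC does not settle it.

Add a few microlitres of D2O to the same tube and reacquire. The OH and COOH signals will disappear, but you should be looking for peaks that appear. Integrate against a sharp one-proton signal and recount, including any new broad singlets.

Then calculate missing H = 22 − observed C–H − exchangeable H, without simply assigning the whole shortfall to that hump. If signals or correlations are still missing, record HSQC and HMBC warm, starting around 328 K, and read the carbon shifts from the cross-peaks. Try methanol-d4 or acetone-d6 if broadening persists.

The evidence for this remedy covers very few compounds, so compare your own spectra before and after. Assign the ring once every coupling has a partner and the formula balances.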